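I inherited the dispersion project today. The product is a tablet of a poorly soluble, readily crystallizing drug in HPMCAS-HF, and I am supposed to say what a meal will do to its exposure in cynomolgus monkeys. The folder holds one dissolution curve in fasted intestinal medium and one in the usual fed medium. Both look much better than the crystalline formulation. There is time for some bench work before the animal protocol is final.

What does that fed curve actually cover? It describes pH 5.8, whereas these animals reportedly run from about 5 to 6 after eating. Toward 5 this polymer hardly dissolves, and drug waiting in a soaked matrix can turn crystalline. I cannot count on recovering it farther down the gut.

So my priority is FeSSIF-V2 at 5.0, 5.5, 5.8 and 6.0, varying only pH. I'll measure crystalline solubility in each, load at least double that, and follow triplicate tablets for five hours at 75 rpm. FaSSIF and the crystalline product will be my comparators. I also want a separate run with a gastric soak first, and all the residues under a polarizing microscope.

If the dispersion gets no higher than crystalline solubility in the two most acidic media while the control is indifferent to pH, I'll warn of lower, much later and more erratic absorption. Finding crystals would make me firmer. This reasoning has thin support in animals, so I'll request a fed/fasted crossover with the control, sampled overnight and out to 48 hours.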